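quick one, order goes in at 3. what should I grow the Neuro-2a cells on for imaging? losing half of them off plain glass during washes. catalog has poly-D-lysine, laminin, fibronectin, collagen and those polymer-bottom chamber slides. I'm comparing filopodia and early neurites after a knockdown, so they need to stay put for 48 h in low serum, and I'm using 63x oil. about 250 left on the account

Order poly-D-lysine, plus laminin if both fit the budget, and coat the glass you already have, provided it's #1.5 for the 63x oil. Poly-D-lysine holds the cells through washes, and laminin on top encourages neurites in low serum. If you can only afford one, get poly-D-lysine. A 5 mg vial is plenty, but check the total with shipping, as laminin is the expensive part.

When it arrives:

1. Cover clean, sterile glass with 50 to 100 µg/mL poly-D-lysine for an hour at room temperature.
2. Rinse three times with sterile water, since free polymer is toxic, and let it dry.
3. Add 5 to 10 µg/mL laminin in PBS for two hours at 37°C. Thaw the stock in the fridge so it doesn't gel, and keep this layer wet.
4. Seed about 10,000 to 20,000 cells per cm² in full medium and let them attach overnight before lowering the serum.
5. To fix, skip the rinse and add an equal volume of warm 8% formaldehyde to the medium for 15 minutes. Wash gently against the wall without draining the well completely, which can save as many cells as the coating does.

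I'd skip collagen and fibronectin today. Polymer chamber slides are a good fallback if cells still lift, but they would eat most of your money, may still need coating, and must have a coverslip-thickness bottom compatible with your immersion oil.

Coat control and knockdown coverslips in the same batch, because laminin itself affects outgrowth. If the controls grow neurites too long to score at 48 hours, use poly-D-lysine alone.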